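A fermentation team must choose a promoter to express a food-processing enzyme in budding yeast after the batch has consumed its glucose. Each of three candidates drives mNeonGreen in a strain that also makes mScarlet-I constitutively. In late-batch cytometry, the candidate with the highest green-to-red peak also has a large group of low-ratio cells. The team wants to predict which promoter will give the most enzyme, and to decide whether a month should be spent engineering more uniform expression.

Remeasure the candidates with mScarlet-I as the reporter, dividing red height by forward-scatter height (FSC-H), before making either decision.

**1. Why could the existing ranking be wrong?**

Glucose exhaustion leaves some cells strongly acidic, which dims mNeonGreen but largely spares mScarlet-I. Those cells can read severalfold too low at unchanged expression. Their share can vary between cultures, so the ranking may reward whichever batch acidified least.

**2. How should the replacement measurement be checked?**

Verify each new reporter with a known stimulus, and exclude doublets and budding cells. Run constitutive controls for both colors to glucose exhaustion, confirming that red tracks FSC-H and that red/FSC-H has one peak. If constitutive green splits, the original low group does not demonstrate promoter failure.

**3. When would the engineering be justified?**

Consider it only if uneven expression persists in red. Add pHluorin2 to strains lacking mNeonGreen, sample about four and eight hours after exhaustion, and fit two Gaussians to the violet-excited/blue-excited green signal. Compare red/FSC-H between those groups, remembering that they grow differently. Confirm the preferred promoter with an enzyme assay.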